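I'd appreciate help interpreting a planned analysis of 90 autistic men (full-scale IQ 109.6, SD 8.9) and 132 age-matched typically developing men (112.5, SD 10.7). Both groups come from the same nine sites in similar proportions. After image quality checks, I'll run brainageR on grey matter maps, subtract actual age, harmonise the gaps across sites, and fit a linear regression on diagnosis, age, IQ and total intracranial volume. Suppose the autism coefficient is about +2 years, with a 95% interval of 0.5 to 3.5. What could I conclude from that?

The brainageR model estimates age from brain structure, so the gap expresses how much older or younger a scan looks than its owner. Your diagnosis coefficient compares that gap between men of the same age, IQ and intracranial volume. Including a covariate shifts the coefficient by roughly the group difference in that covariate multiplied by its slope against the outcome.

That lets us judge whether adjusting for IQ could have produced the difference. Your groups are only 2.9 points apart, about 0.3 standard deviations, so their distributions overlap extensively and the model is not extrapolating. Even a generous slope of one year of brain age per ten IQ points would move the estimate by only about 0.3 years. Creating the full two years would take roughly seven years per ten points, which is implausibly steep when gaps typically have a standard deviation of around five years. The IQ adjustment cannot reasonably account for your result.

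You could conclude that autistic men in this cohort have brains that look, on average, about two years older than those of comparable typically developing men, with values from 0.5 to 3.5 years compatible with the data. That is a statistically significant but modest association, with plenty of overlap between individuals, and it describes brain structure at the time of scanning in men of mostly average or higher IQ.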